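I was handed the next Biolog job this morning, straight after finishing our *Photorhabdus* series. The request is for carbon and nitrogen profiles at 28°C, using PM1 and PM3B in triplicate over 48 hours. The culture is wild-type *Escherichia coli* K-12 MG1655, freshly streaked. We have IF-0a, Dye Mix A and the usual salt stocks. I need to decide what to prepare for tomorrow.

Most people would reach for IF-0a and the standard instructions, and here I agree. I would switch to supplemented, ammonium-free M9 for *Photorhabdus*, given its reported inhibition by IF-0a and failure to use inorganic nitrogen. Tomorrow's organism is *E. coli*, which is routinely profiled in that fluid and readily assimilates ammonium.

I'll therefore use IF-0a with dye at the usual cell density, adding the manufacturer's recommended carbon source for PM3B. Ammonia remains my nitrogen positive control. I'll count substrates whose replicate curves consistently rise above the negative control.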